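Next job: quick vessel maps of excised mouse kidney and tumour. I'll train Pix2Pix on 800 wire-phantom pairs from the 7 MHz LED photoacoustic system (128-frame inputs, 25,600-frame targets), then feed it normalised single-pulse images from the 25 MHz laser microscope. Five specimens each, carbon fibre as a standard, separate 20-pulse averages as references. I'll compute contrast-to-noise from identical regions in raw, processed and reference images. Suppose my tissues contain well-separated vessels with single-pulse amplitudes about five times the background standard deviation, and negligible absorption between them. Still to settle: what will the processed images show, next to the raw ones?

Let's start with what makes the signal: absorbed light, here mainly in haemoglobin, launches a pressure wave. With negligible absorption between vessels, we have sparse bright objects on mostly electronic noise, much like the wire phantoms.

Could the network know only the LED system's noise? Changing the transducer changes the grain, but both backgrounds are broadly random receiver noise, and normalisation removes the gain difference. To fail outright, the network would have to confuse that background with connected structures five standard deviations high. Some leftover speckle or altered vessel width is much likelier.

Now, what would we see with no vessels at all? Normalisation could stretch noise peaks, and the network might draw them as wires. Our fields have real vessels to set the scale, though, and noise rarely reaches their amplitude. The independent 20-pulse averages, at a signal-to-noise ratio of roughly 22, would expose invented or missing vessels.

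So we should see the same vessels in the same places, against a much darker, smoother background, with clearly higher contrast-to-noise than in the raw images. That suits quick mapping. Because flattening the background can boost this metric greatly, we should use the averages and carbon fibre to judge widths and amplitudes.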